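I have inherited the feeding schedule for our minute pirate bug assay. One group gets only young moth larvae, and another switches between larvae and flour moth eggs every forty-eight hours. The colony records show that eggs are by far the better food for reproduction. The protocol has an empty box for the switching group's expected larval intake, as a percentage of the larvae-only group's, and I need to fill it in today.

I nearly wrote 50%, but that assumes hunger returns as soon as the eggs go. A bug fresh from rich food can mostly sit out two days, even with only larvae in the dish. It may take just a third of what its chronically underfed counterpart does.

I need relative consumption during larval periods multiplied by the fraction of time larvae are present: 0.3 × 0.5, or 15%. That ratio is thinly supported, so I will check it by counting surviving larvae over several cycles, alongside predator-free dishes.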